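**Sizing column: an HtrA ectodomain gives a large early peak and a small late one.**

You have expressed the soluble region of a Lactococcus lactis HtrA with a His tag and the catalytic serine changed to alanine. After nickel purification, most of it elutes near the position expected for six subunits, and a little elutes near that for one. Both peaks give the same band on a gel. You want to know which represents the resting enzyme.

The telling detail is the alanine in the active site. That substitution can make a monomeric HtrA purify mainly as a hexamer, so neither peak can be assigned until you have measured the wild type.

1. Restore the serine, leaving the tag and boundaries unchanged.
2. Purify both versions natively by nickel affinity and size exclusion, saving all peaks. Check for self-digestion before assuming it will occur, since weakly active ectodomains can survive purification.
3. Verify by SDS-PAGE that the wild type is full length and cuts β-casein, using 10 µM of each at 37°C.
4. Load each version on a calibrated column at 10, 50 and 200 µM. Earlier elution with increasing load suggests self-association. Repeat from about pH 6 to 9, because acid dissociates some HtrAs.
5. Divide apparent mass by sequence mass. A flexible monomer can give a ratio somewhat above one. Resolve doubtful values by multi-angle light scattering or ultracentrifugation.
6. Reinject each peak separately. If exchange is slow, peak sizes may reflect how the batch was prepared.
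7. Take the resting state from intact, active wild type without substrate. Accept a monomer if you find one, since Gram-positive ectodomains need not be trimers. If intact wild type is unobtainable, call the assignment provisional.
8. Label any assembly exclusive to the variant as mutant-associated. You can explore it by peptide mass spectrometry, refolding and adding substrate back. Cryo-EM can show its architecture but will largely miss the monomers.

Refolding the mutant is no shortcut around step 1. It may remove trapped host peptides, but the alanine remains and may itself alter the protein.

This effect is documented for only one enzyme, so your paired runs are the test of whether it applies here. The enzyme may still assemble on a membrane or around a substrate.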